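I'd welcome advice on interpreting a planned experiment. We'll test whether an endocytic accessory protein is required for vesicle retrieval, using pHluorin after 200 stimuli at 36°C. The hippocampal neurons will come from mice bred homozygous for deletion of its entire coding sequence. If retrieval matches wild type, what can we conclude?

An unchanged readout can mislead when weakened machinery still suffices, as when bacteria with partly defective flagella settle normally in saline. This requires some activity to survive.

Clathrin depletion can supply just that. A remaining quarter can support retrieval despite poor transferrin uptake, whereas an eighth can fail even in warm neurons. Labs disagree, so such depletions need checking by plotting function against residual protein.

Your neurons have never been able to make the protein, so there is no remainder to do its work. Go ahead with the ordinary comparison. If the rates agree within suitably narrow confidence limits, conclude that this protein isn't required for normal retrieval in these cultures under your conditions.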